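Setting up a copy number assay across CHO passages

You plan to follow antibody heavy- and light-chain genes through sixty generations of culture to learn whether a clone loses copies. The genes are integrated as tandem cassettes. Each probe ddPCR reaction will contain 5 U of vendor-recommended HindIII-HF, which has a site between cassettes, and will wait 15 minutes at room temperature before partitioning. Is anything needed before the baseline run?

Check on a gel that HindIII-HF cuts in your probe mix. Assemble 22 µL of 1× mix with about 140 ng of CHO DNA and 5 U of enzyme, and give it the same 15 minutes on the bench. Load it next to untreated DNA and DNA digested in the enzyme's own buffer.

The concern comes from QX200 EvaGreen Supermix, where this treatment leaves DNA largely uncut with either HindIII-HF or BamHI-HF, although ScaI-HF cuts. Probe mixes may or may not share the problem, and a recommendation is no guarantee. Cassettes that stay linked occupy one droplet, so losses within an array could escape notice.

If the test lane smears like the digested control, keep your protocol.

If only the buffer digest smears, the enzyme is active but unsuited to your setup, and whatever is holding it back, you should replace it. Try ScaI-HF at 5.5 U per 22 µL, after checking that it cuts between cassettes and outside all amplicons. Repeat the gel, confirm the change in ddPCR with blanks and a fresh standard, and use the enzyme that passes from baseline onward.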